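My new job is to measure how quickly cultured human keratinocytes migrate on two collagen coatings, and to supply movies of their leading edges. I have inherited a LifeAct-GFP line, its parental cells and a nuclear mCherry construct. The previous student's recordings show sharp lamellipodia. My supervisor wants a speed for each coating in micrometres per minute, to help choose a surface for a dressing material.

I need to know first whether the label changes the number I am reporting. LifeAct-GFP would be my choice in Drosophila pupal fat body with Lsp2-Gal4, where it has no significant effect on speed and both Utrophin-GFP and GMA-GFP do. But that says little about keratinocytes. What carries over is the warning from GMA-GFP: a familiar reporter can alter movement without obviously abnormal actin. Those inherited recordings therefore settle nothing.

I will put nuclear mCherry into both lines and film them on each coating, with matching density and frame spacing. I will follow nuclei, correct the tracks, apply one minimum duration and divide path length by time. Each independent culture gives me one average.

For each coating, the bias is LifeAct speed over parental speed, minus one, with a confidence interval across cultures. I also want confocal movies showing normal protrusion and retraction. If the bias could rival the difference between coatings, I will take speeds from the nuclear-only cells and test a dimmer line for the movies.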